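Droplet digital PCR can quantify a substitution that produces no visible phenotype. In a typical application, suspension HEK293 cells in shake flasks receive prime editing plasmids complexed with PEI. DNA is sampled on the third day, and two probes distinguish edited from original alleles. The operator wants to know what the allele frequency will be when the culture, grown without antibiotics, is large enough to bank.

An accurate third-day measurement can still be a poor forecast. Expect the frequency to decrease, even for a neutral substitution. The probable cause is that editing occurs mainly in cells burdened with the most transfection complex. If these slip d doublings behind, an edited cell fraction p becomes p/[p + (1 − p)2^d]. A modest fraction is therefore nearly halved by one lost doubling.

This behavior is not well documented across culture formats. Sample every third day, and label the bank with the value at which the frequency levels off.

Before concluding that the substitution impairs growth, sort single cells, let them grow out, and genotype them. Combine recovered edited cells equally with unedited isolates and, separately, with the parental line. Assay every three days for twelve days. Unchanging proportions suggest that transfection caused the original loss.

Milder reagents can reduce that loss, although they may not abolish it. Where more is needed, integrate the guide and an editor linked to puromycin resistance through P2A, and maintain selection. Choose the CAG promoter, since an integrated CMV editor may do worse than transient delivery. If edited droplets remain scarce after a week, examine editor expression before changing the guide.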